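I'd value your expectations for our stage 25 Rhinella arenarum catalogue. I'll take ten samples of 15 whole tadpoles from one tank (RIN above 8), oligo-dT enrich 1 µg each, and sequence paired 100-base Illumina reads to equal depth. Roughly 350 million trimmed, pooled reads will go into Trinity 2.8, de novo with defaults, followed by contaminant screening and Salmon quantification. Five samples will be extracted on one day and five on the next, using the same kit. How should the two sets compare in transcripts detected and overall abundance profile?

My first thought is that assembly without a genome will fragment some transcripts, merge close paralogues and miss rare messages. Would those errors really cancel between the sets? Both contribute equally to one assembly and are quantified against it, and pools of 15 tadpoles from one tank should carry much the same alleles. To separate the sets, the errors would have to favour one day's RNA, and I see no reason they would. They limit the catalogue, but hardly affect this comparison.

I also wonder what else changes with extraction day. Degradation would cause 3′ bias after oligo-dT enrichment, but RIN above 8 with the same kit leaves little room for that. An extra day alive could shift expression, so I am assuming the tadpoles are collected and preserved together.

I expect the two sets to detect very similar numbers of transcripts, probably within a few percent at roughly 35 million reads per sample, and to have closely matching abundance profiles. My rough estimate for gene-level correlations is above 0.95 for reasonably expressed genes, about the same between days as within them. Rare transcripts and ambiguous isoforms will fluctuate in both sets, and any extraction-day effect should be minor.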